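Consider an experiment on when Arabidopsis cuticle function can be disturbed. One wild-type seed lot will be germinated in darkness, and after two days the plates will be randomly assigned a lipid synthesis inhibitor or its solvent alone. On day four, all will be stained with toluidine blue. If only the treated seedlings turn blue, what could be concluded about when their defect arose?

Solvent injury is accounted for by the control. A subtler issue is that an endpoint usually cannot date a fault, since it sums everything that went before. A mutant's leaky seedlings may come from leaky embryos or from sealed ones, possibly strained by later growth, and distinguishing these requires staining fully expanded, immature embryos.

Such confusion needs groups that could have differed in both periods. These groups share a seed lot and were separated at random after germination, so their embryonic histories cannot explain the contrast.

The ordinary reading therefore holds, and seedlings suffice. Flood the plates for one minute with 0.05% toluidine blue and 0.4% Tween 20, then rinse gently. Staining confined to treated plates would show that the inhibitor increased permeability between days two and four.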